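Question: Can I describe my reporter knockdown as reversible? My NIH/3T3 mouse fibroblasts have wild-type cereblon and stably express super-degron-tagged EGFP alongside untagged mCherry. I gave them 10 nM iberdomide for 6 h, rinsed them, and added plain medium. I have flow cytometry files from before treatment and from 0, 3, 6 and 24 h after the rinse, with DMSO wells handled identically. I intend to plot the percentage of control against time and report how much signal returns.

Best answer: Yes, that plot will answer your question, and you can take a return of signal at face value.

Washout of this drug becomes misleading after doses of 100 nM to 1 μM. Tagged EGFP then climbs at 3 h and sinks again by 6 h, even with a second wash, so the early rise overstates reversibility. You used 10 nM in mouse cells with wild-type cereblon. At that dose the protein that comes back stays back, and there is no reason to repeat the experiment with different dosing or extra rinses.

Gate on mCherry-positive cells and take the geometric mean of each channel. Calculate (EGFP − background)/mCherry, divide by the same quantity from the DMSO wells at that time, and multiply by 100. Plot those percentages as you intended.

As a rough guide, expect about 70% of baseline by 3 h and a similar level the next day. A plateau short of 100% is normal for this system. If your curve looks like that, call the knockdown largely reversible and state the level it reached.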